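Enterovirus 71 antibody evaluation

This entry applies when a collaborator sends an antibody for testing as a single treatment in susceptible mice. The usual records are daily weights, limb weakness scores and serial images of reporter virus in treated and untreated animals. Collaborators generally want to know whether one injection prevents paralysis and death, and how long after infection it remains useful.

1. Schedule months of follow-up. This matters most, because mice with clear scans that outlive controls may only have postponed disease, even with intact immunity. Neurotropic viruses can return two to three weeks after dosing and kill over two months after infection.

2. Assess separate dosing times before and after neural invasion. Earlier is usually better, but exceptions are possible.

3. Determine antibody half-life, so you can relate relapse to declining levels. The remaining fraction equals 0.5^(days since dosing/half-life).

4. Repeatedly image the inoculation site, spine and brain, because peripheral virus can persist and brain signal can precede symptoms.

5. Include treated mice lacking adaptive immunity. Matching rebound times in intact mice suggest failed host control.

6. Include an Fc-disabled antibody of equal neutralizing potency, since neutralization alone predicts survival poorly.

7. Run quantitative RT-PCR on survivors' tissues, because imaging overlooks small burdens.

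8. Confirm these patterns in our model before advising collaborators. Laboratories report mixed outcomes, and the relapse timings come mainly from lyssaviruses.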